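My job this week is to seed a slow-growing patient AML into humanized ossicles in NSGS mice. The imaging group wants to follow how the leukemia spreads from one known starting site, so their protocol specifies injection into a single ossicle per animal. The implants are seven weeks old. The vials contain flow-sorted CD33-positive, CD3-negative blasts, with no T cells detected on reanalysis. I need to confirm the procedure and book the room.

Graft-versus-host disease in these grafts comes from donor T cells carried in with the leukemia. They can escape control when unsorted cells receive only brief OKT3 treatment and are injected locally, which would favor intravenous delivery. My vials hold purified blasts, so the T cells have already been physically removed. I will inject the ossicle as planned. Published experience is limited and differs among laboratories, so I will verify that the mice stay clear by including human CD3 in the routine monthly bleeds, alongside regular welfare checks.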